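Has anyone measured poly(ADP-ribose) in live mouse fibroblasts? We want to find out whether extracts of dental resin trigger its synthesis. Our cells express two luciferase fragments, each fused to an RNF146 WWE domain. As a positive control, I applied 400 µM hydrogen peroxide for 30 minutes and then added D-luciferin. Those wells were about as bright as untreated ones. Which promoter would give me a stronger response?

Your counts depend both on poly(ADP-ribose) joining the fragments and on luciferase working. Heavy peroxide exposure suppresses the light, possibly through oxidation, so a functional sensor can seem unresponsive. Keep your promoter and cut the dose. At 30 minutes, expect a rise from about 12.5 to 50 µM and suppression beyond. That range comes from one human line, so test your fibroblasts in twofold steps from 3 to 200 µM and pick a dose where signal is climbing. Include a matched nonbinding R163A WWE mutant. A sensor-only rise indicates polymer, whereas dimming in both indicates interference.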